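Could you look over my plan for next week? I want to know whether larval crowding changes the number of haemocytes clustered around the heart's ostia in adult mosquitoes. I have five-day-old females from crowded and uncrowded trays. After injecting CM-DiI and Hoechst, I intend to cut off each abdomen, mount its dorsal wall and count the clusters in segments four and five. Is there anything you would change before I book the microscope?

Most people would start with a dissected dorsal mount, and for your question that is the right choice. It causes trouble when the cells of interest lie in the thorax or first abdominal segment. Cutting damages the flight muscle, which then absorbs CM-DiI and masks its neighbours, so those regions have to be counted in the whole animal. Segments four and five are well clear of that muscle, and you can keep your plan.

1. Give each female an injection of PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342.
2. Allow 20 minutes at 27°C for labelling in the live insect, then chill her.
3. Dissect and mount the dorsal wall as usual, leaving the heart attached.
4. Score labelled, nucleated cells around the ostia of both segments, using boundaries chosen in advance.
5. Compare crowded with uncrowded females, allowing for the tray each came from.

Alternate the two groups during each microscope session, and have someone conceal the rearing condition until scoring is finished.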